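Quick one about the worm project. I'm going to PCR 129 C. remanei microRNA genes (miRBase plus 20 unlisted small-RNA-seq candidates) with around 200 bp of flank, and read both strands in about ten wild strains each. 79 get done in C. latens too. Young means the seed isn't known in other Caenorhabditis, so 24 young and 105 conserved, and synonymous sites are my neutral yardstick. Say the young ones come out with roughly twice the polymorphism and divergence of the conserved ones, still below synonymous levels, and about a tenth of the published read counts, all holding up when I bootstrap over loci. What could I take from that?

Inside the worm, a microRNA precursor must fold, be cut by Drosha and Dicer, and load into Argonaute before pairing with targets. Mutations disrupting an abundant microRNA with many targets are likely to be costly, whereas a scarce newcomer has fewer interactions to disturb. The inherited sequence records that selection over generations, so culture and handling before PCR will not alter the comparison.

A degradation fragment could nevertheless enter a small-RNA library and be mistaken for a microRNA. Such loci would tend to have novel seeds, few reads and little constraint, and bootstrapping would retain the bias. As a rough illustration, if conserved genes vary at 30% of the neutral level, doubling that average through misannotation alone requires about ten of the 24 young loci to be neutral impostors. A few errors are plausible, but that many is less likely among candidates supported by hairpin structure and precise processing. Checking for consistent 5′ ends and star reads, then repeating the comparison without the 20 unlisted candidates, would show whether they drive it.

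Young loci might also lie in regions with more mutation or less linked selection. That would require a systematic twofold regional difference, which is unlikely across scattered loci and would be visible in the sequenced flanks.

The likeliest reading is that young microRNAs are under weaker purifying selection than conserved ones, while remaining constrained as a group. Polymorphism and divergence rising together fit that explanation and give no particular evidence of adaptation. Codon selection can depress synonymous variation, making the evidence for constraint conservative. The lower read counts fit young genes being weakly expressed in the sampled stages, but do not show that low expression causes faster evolution, or that every young locus is functional.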